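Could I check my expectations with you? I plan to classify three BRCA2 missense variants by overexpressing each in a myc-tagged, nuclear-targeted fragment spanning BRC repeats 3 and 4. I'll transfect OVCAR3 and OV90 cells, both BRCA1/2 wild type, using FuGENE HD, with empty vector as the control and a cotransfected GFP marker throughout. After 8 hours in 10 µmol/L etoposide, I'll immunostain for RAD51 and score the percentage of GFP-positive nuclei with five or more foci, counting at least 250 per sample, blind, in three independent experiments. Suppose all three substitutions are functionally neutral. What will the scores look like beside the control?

The score depends on where endogenous RAD51 ends up. Etoposide produces double-strand breaks, and in empty-vector cells, full-length BRCA2 binds RAD51 through its BRC repeats and loads it onto resected DNA, forming countable foci.

The fragment gives RAD51 another destination. BRC3 and BRC4 bind it, but lack the DNA-binding and PALB2-binding regions needed to deliver it to breaks. Excess repeats also block the interface through which RAD51 polymerises. RAD51 is therefore held as diffuse nuclear protein, which stains but is not scored. A neutral substitution preserves this dominant-negative activity.

Endogenous BRCA2 could rescue loading if fragment expression were weak, but transient overexpression with nuclear targeting should outcompete it, and scoring GFP-positive cells enriches for expressers. A separate concern is that a damaging substitution in one repeat could be masked by continued binding through the other, which limits what suppression proves.

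All three neutral variants should therefore score well below empty vector in both lines, at about the level of an unmutated fragment. A variant that abolished the fragment's binding would instead score near empty vector. Add the wild-type BRC3–4 fragment as the reference and a known binding-defective version, and confirm comparable nuclear myc staining, since poor expression would also leave foci intact.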